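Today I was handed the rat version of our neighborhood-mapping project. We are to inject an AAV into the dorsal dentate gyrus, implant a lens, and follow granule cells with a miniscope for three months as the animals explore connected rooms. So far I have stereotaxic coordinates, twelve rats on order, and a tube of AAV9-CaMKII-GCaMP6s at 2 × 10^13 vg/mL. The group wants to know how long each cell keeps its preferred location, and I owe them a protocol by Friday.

These cells fire so rarely that I would like to use that tube undiluted. But granule cells gate excitation entering the hippocampus, and strong expression of GCaMP6s or jGCaMP8s makes them more excitable, possibly by buffering calcium. In mice this can cause generalized seizures, typically six to eight weeks after injection. That is the middle of our experiment, so seizure risk has to come before sensitivity.

First, and most important, I will order GCaMP6f, which rarely causes this, and accept losing more small events.

Second, I will pilot several dilutions for the full three months with lenses implanted, since implants may bring onset forward to weeks two to four. I will take the lowest dose that gives usable signals. If we end up needing a slow indicator, this pilot is essential and should reach about fiftyfold dilution, though the signal may prove too dim.

Third, I will not count on changing promoters, because synapsin constructs can cause seizures too.

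Fourth, pilot rats and GFP controls will get 24–48 hours of EEG, EMG and video every week. I will compute 19–23 Hz power in 5-second windows stepped by 2 seconds, flag excursions above 2–3 standard deviations, and confirm each by eye. Checking only at the start and end would not do, because the seizures mostly subside.

Fifth, I will screen population fluorescence for very large events that build slowly, rise rapidly, plateau and decline. Our sessions are too short for this to replace EEG.

Sixth, I will report affected rats and analyze them separately. Any change we attribute to experience needs a comparison with untrained rats at the same time after injection.

The evidence is thin and comes from mice, and GCaMP6f is not proven harmless. Our own pilot must show what holds in rats, including whether the detection band suits them.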